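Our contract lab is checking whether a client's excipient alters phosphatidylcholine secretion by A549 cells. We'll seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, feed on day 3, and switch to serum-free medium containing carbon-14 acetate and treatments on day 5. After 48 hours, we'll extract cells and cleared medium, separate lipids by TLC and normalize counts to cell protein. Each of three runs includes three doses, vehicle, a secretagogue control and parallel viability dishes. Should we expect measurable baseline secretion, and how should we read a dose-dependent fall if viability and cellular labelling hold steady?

Measurable baseline release is likely. Your seeding is sparse, but five days of growth should give a few million cells per dish, and 48 hours with acetate in serum-free medium should label phosphatidylcholine well. Even a small percentage released ought to be countable after TLC. A549 cells are imperfect type II cells, though, so much of that material may come from membrane shedding or transporter-mediated efflux. Your secretagogue will show whether a regulated component is detectable, although a brief burst could be lost in a two-day collection.

Several explanations for a fall would already be covered. Steady viability and protein normalization argue against toxicity or fewer cells. Dilution of the acetate label or reduced synthesis should lower cellular phosphatidylcholine counts too. Nor would you need to see retained label building up in the cells, because the released fraction is probably too small to shift that pool.

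What remains untested is whether released lipid reaches the counting vial equally well at every dose. Serum-free medium offers little carrier, and an excipient could make vesicles aggregate and pellet during clearing, change their adsorption to plastic, or disturb extraction and TLC migration. The cell extract would contain far less excipient and could look entirely normal, giving exactly the pattern you describe. I can't judge the likelihood without knowing the compound, but it is a real risk for a polymer, surfactant or cyclodextrin.

Run the study with one recovery check. Take uncleared, labelled medium from spare vehicle dishes, add vehicle or each excipient dose, incubate it in cell-free dishes for 48 hours, then clear, extract and run TLC as usual. If recovery is flat, report the fall as reduced phosphatidylcholine release from A549 cells, without claiming inhibition of surfactant exocytosis. If recovery drops in parallel, only a decline beyond that loss can be attributed to the cells.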